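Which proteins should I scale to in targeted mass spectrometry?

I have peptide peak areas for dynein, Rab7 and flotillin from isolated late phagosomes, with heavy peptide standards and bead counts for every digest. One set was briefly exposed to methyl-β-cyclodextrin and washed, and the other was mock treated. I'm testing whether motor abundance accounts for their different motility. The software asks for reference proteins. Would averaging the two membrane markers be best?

Both your markers are sensitive to cholesterol extraction. Expect roughly half of each to wash away while dynein holds on, so even their average would make a constant motor level look twofold higher.

Skip reference scaling. Convert each light-to-heavy ratio to an amount using its spike, divide by the beads digested, and compare conditions protein by protein. This also checks the pattern in your hands, which matters because not every lab sees it.

If dynein is steady, image its distribution. Losing clusters can cripple movement without changing any dynein peak.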